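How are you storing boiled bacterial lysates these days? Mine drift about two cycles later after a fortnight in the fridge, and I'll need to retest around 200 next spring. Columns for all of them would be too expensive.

Freeze them in buffered aliquots. Your drift is probably DNA degradation from nucleases that survive boiling, and you shouldn't need columns.

1. Suspend a few colonies in 200 µL of 10 mM Tris, 0.1 mM EDTA, pH 8, with 5% Chelex 100.
2. Heat at 95 to 100°C for ten minutes, then spin at 12,000 g for five.
3. Transfer the supernatant, avoiding the beads, which inhibit PCR.
4. Store single-use aliquots at −80°C, or at −20°C in a freezer without automatic defrost.
5. Retest five after a month, and again before the spring run.

Spin, buffer and freeze existing lysates now, but remake any whose Ct matters, since lost signal won't return. If you have the isolates, bank them in 15 to 20% glycerol at −80°C so you can always boil fresh preps.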